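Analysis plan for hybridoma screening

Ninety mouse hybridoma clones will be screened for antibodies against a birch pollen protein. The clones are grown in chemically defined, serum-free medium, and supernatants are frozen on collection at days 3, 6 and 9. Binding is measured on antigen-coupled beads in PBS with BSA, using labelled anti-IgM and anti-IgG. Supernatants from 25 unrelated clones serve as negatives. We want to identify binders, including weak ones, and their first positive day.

Supernatants will be tested unheated. Active complement can mask weak bead signals in untreated serum, but these cultures contain no serum to supply it. Heating at 56°C for 30 minutes therefore has no purpose here. Its benefit varies between laboratories, and any later work on serum should check it with paired aliquots.

For each isotype, the cutoff will be the mean plus three standard deviations of equally diluted negative supernatants. We will record each clone's first day above that cutoff, provided its signal on antigen-free beads remains near background.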